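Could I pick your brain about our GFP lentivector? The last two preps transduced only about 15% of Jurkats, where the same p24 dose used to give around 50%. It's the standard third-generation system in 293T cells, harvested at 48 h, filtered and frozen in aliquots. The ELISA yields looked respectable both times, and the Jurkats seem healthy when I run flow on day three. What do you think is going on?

My best bet is that you're making plenty of particles, but fewer are infectious. The p24 ELISA counts capsid whether or not it comes with an envelope and genome. Allowing for multiple hits, going from 50% to 15% means about a fourfold drop in functional titre.

I'd consider these causes, in this order:

- The VSV-G or transfer plasmid has gone wrong, especially if a new batch preceded the drop. Recheck concentrations and ratios, and digest or sequence both, since transfer plasmids can recombine between the LTRs. Regrow from a verified stock in Stbl3 at 30 °C.

- The transduction conditions have changed. Check cell density, volume and any polybrene or spin step, try a fresh Jurkat vial and test for mycoplasma, which healthy-looking cells can carry.

- The vector is losing activity after harvest. Use PES or cellulose acetate 0.45 µm filters, store at -80 °C and thaw only once. Very yellow harvest medium also hurts, so use healthy, low-passage producers and change the medium the morning after transfection.

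- The ELISA is reading high, so you're adding less than you think. Suspect this if the kit lot or standard changed, and reassay an old prep.

The quickest test is to titrate an old, good aliquot beside both new preps on Jurkats and 293T cells. If only the new preps are poor on both, the problem lies with the preps or their p24 values. If the old one also fails, but only on Jurkats, look at the cells and transduction conditions. Without an old aliquot, make small preps swapping in trusted plasmids one at a time, and test each fresh and frozen.

Meanwhile, about four times the dose, or spinoculation at 800 g for 60 to 90 minutes at 32 °C, should recover much of the loss. For future preps, dose by Jurkat transducing units, calculated from wells with 5 to 20% GFP-positive cells.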